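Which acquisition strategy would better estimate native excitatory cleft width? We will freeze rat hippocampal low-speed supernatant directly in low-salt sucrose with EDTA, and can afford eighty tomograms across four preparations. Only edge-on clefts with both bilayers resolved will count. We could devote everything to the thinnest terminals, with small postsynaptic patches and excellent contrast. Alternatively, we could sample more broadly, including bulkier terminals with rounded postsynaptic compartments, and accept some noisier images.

Best answer: The missing wedge is what people usually raise, but your requirement for two resolved, edge-on bilayers already excludes the clefts it would make unmeasurable.

Think instead about why the best-looking objects are so thin: they have lost the most material. Selecting for visibility can therefore select for disruption, and a partly dismantled assembly may remain connected without keeping its shape. Your first strategy concentrates on terminals whose postsynaptic partner has been reduced to an open sheet. It could deliver a precise but excessive width, with nothing in the dataset to expose the error.

Such clefts can be around 30% wider than intact ones, about 40 versus 31 nm, while the postsynaptic density still looks normal. Where the postsynaptic compartment is sealed, expect about 32 nm. Differences in retained adhesion proteins could be the reason, but that is unproven, and the numbers rest on little evidence. Rely more on their order than their exact values.

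Take the broader sample, collecting both forms from all four preparations. A rounded outline in one slice doesn't establish closure, so follow it through the volume and record sealed, open or uncertain before measuring. Report the classes apart, and calculate open minus sealed for each preparation to see whether the difference repeats. Finally, compare the sealed class with intact synapses using identical landmarks, and adopt it as your native estimate if they match.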